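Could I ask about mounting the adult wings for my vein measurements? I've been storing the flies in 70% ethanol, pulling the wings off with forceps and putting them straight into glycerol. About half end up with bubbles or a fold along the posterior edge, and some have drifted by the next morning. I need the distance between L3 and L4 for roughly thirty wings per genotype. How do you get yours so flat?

The trick is to flatten them under a weighted coverslip in very little medium, ideally one that sets. Glycerol stays liquid, so wings drift, and going straight into it from ethanol tends to trap bubbles and curl the edge.

I'd use Euparal. Rinse the flies in 100% ethanol or isopropanol for a few minutes, then remove each wing under the liquid, gripping only the hinge. Spread about 30 microlitres of Euparal on a slide and lay in ten or so wings before they dry, stroking out folds from hinge to tip with a fine needle. Leave off any thorax, which props up the glass. Lower a 22 mm coverslip slowly from one edge, add a 10 to 20 g weight, such as a steel nut, and leave the slide flat for a day or two at about 55°C. Small bubbles usually clear as it sets.

If you need measurements today, rinse the wings in PBS with 0.1% Triton, mount in about 15 microlitres of 70% glycerol, and seal with nail varnish.

Your existing slides are usable wherever the L3 to L4 region is flat. Measure at a fixed landmark, such as the level of the posterior crossvein, and divide by wing length. Use one wing per fly, keep the sexes separate and mount about forty to get your thirty.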